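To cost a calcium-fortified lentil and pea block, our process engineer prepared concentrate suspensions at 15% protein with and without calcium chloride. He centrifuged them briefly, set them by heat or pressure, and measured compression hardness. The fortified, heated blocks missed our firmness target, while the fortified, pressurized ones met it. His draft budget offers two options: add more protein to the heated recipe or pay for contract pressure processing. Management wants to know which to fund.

Choosing either option now could commit us to a permanent expense for a problem that a different mixing order might solve. Both assume that heat builds an inadequate network when calcium is present. However, calcium can set the raw suspension into a weak gel that keeps its air during brief centrifugation. Heating grows those bubbles into voids that soften the block, while pressure reduces them. Extra protein could make the air even harder to remove.

The deciding evidence is cheap. Cut blocks from all four treatments and photograph the full faces. Measure their storage modulus, G′, which voids affect less, using a roughened plate at 1 rad/s and a strain shown by a sweep to be in the linear range. Compress matching cores twice for hardness and cohesiveness, the ratio of the second force area to the first. Also test the raw suspensions, where a loss modulus below G′ signals possible air retention.

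If calcium lowers both G′ and hardness in heated blocks without visible voids, a weaker network is plausible and his options deserve costing. If G′ holds while voids grow and hardness and cohesiveness decline, postpone the decision. Make a batch that is degassed before calcium is gently added, remixing gently after centrifuging. Confirm that it has fewer voids and see whether it meets the target. Budget no savings until then, since this fix is unvalidated and coarse aggregation may contribute.

The pressure option needs checking too. Higher G′ together with higher hardness supports real reinforcement, but weigh the liquid released during setting. A mass loss s lifts protein content from c to at most c/(1 − s), so losing a tenth could turn 15% into nearly 17%. That may add firmness while cutting saleable yield. Finally, measure pH after adding calcium chloride, which lowers it, and run a pH-matched control before crediting calcium itself.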